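Why would a good gene-silencing RNA look mediocre? I've been reading about hairpins ranked by how much they dim a fluorescent reporter carrying their target. Targets far from the fluorescent gene tend to leave more glow, possibly because translation continues after a distant cut. Generally, then, whatever else feeds a score can pass for the property being scored.

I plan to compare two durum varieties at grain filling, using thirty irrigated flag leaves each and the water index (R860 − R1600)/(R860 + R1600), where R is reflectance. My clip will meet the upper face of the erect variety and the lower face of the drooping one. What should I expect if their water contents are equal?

My groups differ in where they are measured, and any effect of that position will be credited to the group. Leaf face corresponds to target distance, and apparent wetness to leftover glow.

The direction has to come from wheat itself. The lower face reflects more at 860 nm and less at 1600 nm, probably because of structure or composition, although the strong water bands make the upper face seem wetter. So my drooping variety should falsely come out ahead.

I'll scan both faces of every leaf, test the index for face, variety and their interaction with readings paired, and compare varieties on one face only.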